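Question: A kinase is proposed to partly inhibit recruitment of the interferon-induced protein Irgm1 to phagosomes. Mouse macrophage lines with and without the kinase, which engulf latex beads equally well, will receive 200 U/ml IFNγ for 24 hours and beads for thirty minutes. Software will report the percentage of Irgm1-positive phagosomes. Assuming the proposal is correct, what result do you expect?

Model answer: Unequal uptake would be the obvious confounder, but the lines engulf equally.

More important is the combination of intense stimulation and a threshold score, because a response pressed against its upper limit scarcely reflects its regulators. Likewise, an antigen densely coated with one chemical group favours the B cells recognising it so completely that a gene moderating their dominance seems irrelevant.

IFNγ supplies that pressure here, so I suspect the percentages will be similar, apparently refuting a correct proposal.

In fibroblasts, 200 U/ml can conceal inhibition of GTPase loading, probably through oversupply of target, and positive counts can overlook much thinner coats. Macrophage phagosomes need their own check. I would titrate 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml, locate phagosomes by their beads and measure Irgm1 intensity on each, including an inactive-kinase control. If masking occurs, only the active kinase should lower intensity near threshold, perhaps around 0.3 U/ml, with the gap closing as the dose rises.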